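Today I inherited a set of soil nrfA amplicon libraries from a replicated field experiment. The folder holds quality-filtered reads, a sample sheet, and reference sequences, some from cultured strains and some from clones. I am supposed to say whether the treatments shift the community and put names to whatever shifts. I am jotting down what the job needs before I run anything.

My instinct is to reuse the strains' taxonomy, but what would the classifier learn? With at least eighteen nrfA clades cutting across taxa, it would see dissimilar genes under one name and similar genes under many. I could expect plenty of OTUs to stall at Bacteria.

So the labels come first. I will put the reference proteins on a tree with known clade members and label each copy separately, leaving ambiguous ones unassigned. Clones inside clades stay, with padded ranks, since they may be my closest matches. Then every rank gets its clade, from `CladeX_Bacteria` down to `CladeX_Genus`. That pools votes within a clade and keeps a taxon's different clades apart in my summaries.

I also need OTUs that preserve variation. Greedy clustering could bury responsive sequences under abundant neighbors, so I will use OptiClust at 97% and test the whole table across about ten rarefactions.

I will classify at a provisional bootstrap cutoff of 50 and report clade plus deepest supported taxon. Accuracy is unproven, so held-out references will decide my final cutoff.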